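A protein that has been put out of action may keep some of its interactions, and so behave quite unlike an empty space. Two things I've been reading make this point.

Yeast adapting to high salt picks up seemingly crippling mutations in the gene PMR1. These confer resistance, yet deleting the gene makes cells sensitive. Possibly the mutant proteins retain some function, though that is unproven.

In brain slices, an inhibitor that reduces current through NMDA receptors fails to stop them from shrinking dendritic spines. Deleting the targeted subunit largely does stop it. The drugged receptor still binds its agonist and signals through its tail. Now for my own job.

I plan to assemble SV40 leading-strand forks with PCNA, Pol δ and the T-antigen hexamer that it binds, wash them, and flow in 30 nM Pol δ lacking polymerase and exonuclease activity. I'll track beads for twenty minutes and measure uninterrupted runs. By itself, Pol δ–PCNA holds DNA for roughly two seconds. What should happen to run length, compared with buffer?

My instinct says shorter, but that defines the mutant entirely by what it has lost. Whatever survives the damage can cancel or reverse such a prediction. Catalysis here is like the receptor's current, and helicase binding is like its tail. As with the yeast, I could get even the sign wrong, and then condemn my reagent.

Neither analogy gives me the answer, which is particular to SV40. T-antigen holds the resident for about three minutes, so the two seconds don't imply exchange. Dead enzyme may bind and stabilize the hexamer while leaving that resident alone. I should expect no shortening, and possibly a rise from around 0.3 to 0.6 kb, though that baseline is close to the resolution limit.

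I'll add 30 nM active Pol δ as a third condition. Equal gains would favour stabilization, while shorter runs with the mutant would favour displacement. I'll also sample a bulk reaction over time with saturating mutant. If products grow normally, then stop near my unchallenged total length across pauses, the mutant is probably just replacing polymerases that have already left.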